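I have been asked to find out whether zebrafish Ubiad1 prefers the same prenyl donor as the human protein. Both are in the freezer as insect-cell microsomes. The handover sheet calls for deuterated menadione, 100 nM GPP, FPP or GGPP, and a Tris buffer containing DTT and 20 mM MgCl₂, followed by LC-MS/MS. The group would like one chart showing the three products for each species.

The sheet gives all three donors the same 20 mM MgCl₂, and that would tilt my human reference. In human UBIAD1 microsomes, this traditional supplement boosts GPP and FPP use up to 30 mM, whereas GGPP gives the most MK-4 with nothing added. I could end up charting a preference for short donors that the buffer created.

I cannot assume that the fish protein shares this response, so the bias may not cancel between species. Even for the human enzyme, findings differ among labs and preparations, which means I must check both myself.

I will run all six enzyme and donor pairs at 0, 0.1, 1, 10 and 30 mM added MgCl₂, with DTT throughout and mock-infected microsomes as blanks. I will also scan pH for each protein, covering 7.0 to 9.0 at least. A pair gets a supplement only if its rate improves.

The chart will need two panels, one for a shared buffer and one for each pair's best conditions. I will label every bar with its magnesium concentration and pH.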